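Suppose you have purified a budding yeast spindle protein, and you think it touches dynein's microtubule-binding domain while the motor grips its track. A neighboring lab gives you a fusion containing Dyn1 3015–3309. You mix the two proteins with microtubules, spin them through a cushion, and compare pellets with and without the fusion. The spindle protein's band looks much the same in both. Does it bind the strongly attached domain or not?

You cannot tell yet, because you offered it the weak state. The alignment of the two stalk helices, called the register, controls this domain's conformation, and four residues can switch it. Your fragment behaves as the weak 89:82 register, even if the tube says 85:82. Less of it binds microtubules, and what does bind can recruit less partner.

So your most important step is to rebuild. Take just the globular domain, 3097–3220, and graft it onto seryl-tRNA synthetase, or SRS. In the established mouse fusion vector, substitute an insert encoding 23 residues of SRS's outgoing helix, the domain, and 29 residues of the return helix. Use no flexible linkers. Express at 16 °C and purify at pH 8.0.

Might your protein contact the stalk? Then use 3019–3309, the true 85:82 register, with K3077C and A3250C. Form the disulfide and keep everything non-reducing, because full strong binding needs that bond.

Next, measure affinity. With polymerized tubulin T in excess, fit fraction bound = Bmax × T/(Kd + T). Expect about 1 µM for the graft, roughly ninefold tighter than your borrowed fusion. That ratio is uncertain, so run both.

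Now test the spindle protein alone with microtubules. If it binds their tails, remove those with fresh subtilisin, 1–2 mg/ml for 60–75 minutes at 37 °C, and confirm that it stops pelleting. Dynein will still attach.

Then hold the partner constant, titrate the fusion, and plot recruited partner against microtubule-bound fusion. Include a kinesin motor domain on the same scaffold to exclude binding to SRS. This readout comes from fluorescence microscopy, so validate it for pellets.

Finally, remember that the graft's conformation is inferred from its affinity. Confirm any state preference with the whole motor domain, comparing no nucleotide against ATP plus vanadate.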